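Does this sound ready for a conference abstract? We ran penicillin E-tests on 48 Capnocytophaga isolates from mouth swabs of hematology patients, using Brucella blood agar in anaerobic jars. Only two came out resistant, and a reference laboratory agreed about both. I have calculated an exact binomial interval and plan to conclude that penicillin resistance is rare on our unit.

Counts like yours can arise because strips tend to read penicillin inhibitory concentrations too low in anaerobically grown Capnocytophaga. Half or more of the resistance might be hidden, although that size is poorly established. Neither your interval nor confirming two positives can reveal it. Send the other 46 for agar dilution, apply the same breakpoint, and report the number resistant by that method out of 48. Until then, drop "rare" and say that the susceptible strip results are unconfirmed and the true frequency could be considerably higher.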